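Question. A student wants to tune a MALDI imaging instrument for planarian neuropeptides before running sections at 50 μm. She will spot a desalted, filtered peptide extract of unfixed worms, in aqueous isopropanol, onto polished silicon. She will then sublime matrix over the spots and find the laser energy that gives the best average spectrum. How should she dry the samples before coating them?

Model answer. Suppression by salt is not a concern, since the extract is desalted.

Drying delicate biological material from a solvent does call for thought, because evaporation can crack it. The probable cause is the pull of liquid on the walls of fine pores. Rinsed planarian sections suffer this under nitrogen and in desiccators, so for imaging they are best taken directly from isopropanol through supercritical CO₂ drying.

That damage needs a fragile framework with liquid inside it. Although this sample comes from the same animal, it is a filtered solution lying on a nonporous surface. There are no tissue pores to stress and no anatomy to break. She should let the spots dry in a desiccator or under gentle nitrogen, sublime the matrix once the solvent has gone, and tune the laser as usual.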